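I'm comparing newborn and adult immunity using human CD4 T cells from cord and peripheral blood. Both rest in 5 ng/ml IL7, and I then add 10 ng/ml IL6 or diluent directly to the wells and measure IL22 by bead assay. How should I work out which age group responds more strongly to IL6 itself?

An apparent age difference could reflect unequal help from IL7. It can boost IL6-driven IL22 without raising the baseline, so diluent subtraction misses it. This is known only from a mouse line, so check your donors.

Wash each sample, restore IL7 to half, and give both halves IL6 or diluent. Compare ages using the IL6-minus-diluent increase without IL7. Any additional increase with IL7 estimates the interaction. Count surviving cells and repeat the comparison per cell, since the groups may tolerate withdrawal differently.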